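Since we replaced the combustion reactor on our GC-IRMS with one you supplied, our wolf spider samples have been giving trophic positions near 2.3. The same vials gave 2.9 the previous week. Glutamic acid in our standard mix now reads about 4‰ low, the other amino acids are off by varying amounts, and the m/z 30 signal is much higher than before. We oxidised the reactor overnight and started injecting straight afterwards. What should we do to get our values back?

The reactor is most likely overoxidised. Excess oxygen lets nitrogen oxides through, raising m/z 30 and distorting δ15N.

- Flush with helium at operating temperature for several hours, vented away from the source and any separate reduction reactor.
- Once m/z 32 settles, inject standard mix five to ten times. Resume when m/z 30 is back to normal and values are within about 1‰ of accepted.
- If m/z 30 stays high, renew the reduction copper, if fitted, as the oxygen may have exhausted it. Also check the liquid nitrogen trap, since escaping CO2 interferes, and check m/z 40 for leaks.

Rerun the affected vials, because these errors can't be reliably corrected. If standards still fail, send us the traces from before and after the change so we can assess a replacement.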